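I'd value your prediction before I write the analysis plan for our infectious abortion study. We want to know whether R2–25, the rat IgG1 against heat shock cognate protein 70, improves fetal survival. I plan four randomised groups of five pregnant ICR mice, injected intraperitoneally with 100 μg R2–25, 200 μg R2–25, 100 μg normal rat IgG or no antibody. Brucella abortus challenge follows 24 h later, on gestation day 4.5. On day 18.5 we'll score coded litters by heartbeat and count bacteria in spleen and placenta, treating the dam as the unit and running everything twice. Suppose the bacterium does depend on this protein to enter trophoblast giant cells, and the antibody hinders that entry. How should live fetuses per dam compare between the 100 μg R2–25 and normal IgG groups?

Challenge on day 4.5 exposes the pregnancy just as trophoblast giant cells are developing, and their infection is closely tied to fetal loss in this model. Rat IgG persists for days in mice, so a dose on day 3.5 should cover that early window. If it hinders entry, more implantation sites should survive.

I do wonder whether an antibody against such a widespread protein could itself upset implantation, since normal rat IgG wouldn't control for that. But most Hsc70 is inside cells, beyond the reach of intact IgG, so its essential chaperone work should continue. The antibody can reach the surface pool, including that on giant cells, but you are giving a single modest dose, roughly 3 mg/kg. Any harm would also lower the live count, so it could shrink a benefit but would not create one. To erase the benefit, it would have to destroy about as many fetuses as it rescued from a strongly abortifacient infection, and nothing here points to that.

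Normal IgG dams should resemble those given no antibody, with heavy losses. Protection will probably be partial and vary between litters, so analyse both runs together, with run as a block, and keep total litter losses in as zeros. Placental counts may fall with little change in the spleen.

I expect more live fetuses per dam with 100 μg R2–25 than with normal IgG.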